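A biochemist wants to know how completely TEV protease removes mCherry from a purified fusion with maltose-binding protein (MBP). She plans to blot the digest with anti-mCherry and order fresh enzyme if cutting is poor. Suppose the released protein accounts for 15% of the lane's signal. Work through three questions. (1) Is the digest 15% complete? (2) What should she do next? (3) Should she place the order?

(1) Only the mCherry half is being detected, so 15% could be a large underestimate. With mCherry–YFP reporters in virus particle lysates, anti-mCherry reads several-fold below anti-GFP, which better fits a transfer-free assay. That isn't established for purified digests.

(2) She should probe duplicate lanes for mCherry and MBP, then compare unsaturated product/(product + uncleaved) ratios. A much lower mCherry ratio reveals the discrepancy here. She should also assess cleavage without transfer, for example on a stained gel.

(3) She should order only if those checks also indicate poor cutting.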